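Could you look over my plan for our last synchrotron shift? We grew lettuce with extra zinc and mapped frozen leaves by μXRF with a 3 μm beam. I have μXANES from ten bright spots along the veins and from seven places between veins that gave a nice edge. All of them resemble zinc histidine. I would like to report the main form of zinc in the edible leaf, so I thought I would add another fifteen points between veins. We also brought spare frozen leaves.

Spend the shift on bulk XANES first. Choosing places with a nice edge selects for zinc, so your seven comparison points may be moderately enriched themselves. They could match the veins even if most leaf zinc sits in faint tissue with a different ligand. Fifteen more chosen that way would share the bias.

Put the spare leaves under a broad beam, intact and still frozen, because grinding them fresh can mix zinc with vacuolar acids. Fit bulk and vein spectra with the same standards and energy calibration. That comparison tells you whether the bright spots represent the leaf.

Next, mark all seventeen points on the map's intensity histogram, allowing for the greater thickness of veins. If they miss the range holding most of the zinc, use the remaining hours for long counts there.

If the bulk spectrum matches your points, your histidine reading is supported. If no mixture of the point spectra reproduces it, suspect a missed pool or a preparation artifact. Once you have checked the handling, base your statement about the edible leaf on the bulk fit.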